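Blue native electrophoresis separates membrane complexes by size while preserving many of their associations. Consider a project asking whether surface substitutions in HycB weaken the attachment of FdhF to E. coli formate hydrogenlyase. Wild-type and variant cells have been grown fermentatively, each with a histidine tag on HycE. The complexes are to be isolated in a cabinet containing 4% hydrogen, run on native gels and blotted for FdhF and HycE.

Isolate these complexes in air. Under hydrogen, even the wild type loses almost all FdhF despite remaining an active hydrogenase, so a disruptive substitution would look like a harmless one. Conditions that protect cofactors need not preserve subunit contacts.

Keep every step aerobic from lysis onward. Extract membranes in 0.5% LMNG for one hour, then use 0.005% during nickel capture and gel filtration. Collect the earlier main species, which retains HycC and HycD. In the wild type, confirm by mass spectrometry that the co-eluting 80 kDa band is FdhF, and check that it stays attached during electrophoresis. Then compare each variant's FdhF-to-HycE signal in the complex band with that of the wild type, which will itself be only partly occupied.

Air damages the [NiFe] site, so describe the results as those of air-exposed complexes and measure activity on separate anaerobic preparations. The atmosphere effect rests on limited evidence, and its mechanism is unproven. Verify it by dividing one wild-type batch between both atmospheres with identical lysis and buffers.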